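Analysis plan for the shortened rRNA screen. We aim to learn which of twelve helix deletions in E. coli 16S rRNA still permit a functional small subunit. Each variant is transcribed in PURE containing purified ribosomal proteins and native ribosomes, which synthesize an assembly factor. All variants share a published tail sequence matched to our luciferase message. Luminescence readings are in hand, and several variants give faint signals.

Native ribosomes occupy every well, so faint light could make dead variants look functional. Reported leak ranges from undetectable to roughly 10%, depending on the lab. Before scoring, we will therefore measure ours using native ribosomes alone, dividing blank-corrected output from this reporter by that from a normal Shine–Dalgarno (SD) reporter. If it leaks, we will try complementing both the standard strong SD and the anti-SD, with bS1 supplied. This can reach background, around 2%, which we will verify before rescreening. Variants may read other messages, provided native ribosomes ignore the reporter.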